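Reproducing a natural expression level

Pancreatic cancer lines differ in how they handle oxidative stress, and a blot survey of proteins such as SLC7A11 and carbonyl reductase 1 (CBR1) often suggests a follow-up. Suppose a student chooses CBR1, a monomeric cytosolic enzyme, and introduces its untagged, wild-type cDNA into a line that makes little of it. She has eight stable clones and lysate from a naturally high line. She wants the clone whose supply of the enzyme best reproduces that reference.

Matching band intensities is appropriate here. The question to ask is whether the added protein depends on something scarce to reach its working location. SLC7A11 needs SLC3A2 to get to the plasma membrane, and other transporters use the same partner. This is the proposed reason why introduced SLC7A11 tends to give less cystine uptake than its band predicts, and such lines should be matched by uptake. CBR1 works as a single chain in the cytosol. It has no escort to compete for, so a whole-cell blot measures the relevant pool.

Run equal amounts of clone and reference lysate on one gel, with a dilution series to establish the linear range. Probe for CBR1, subtract background and normalise each band to total protein in its lane. Divide each clone's value by the reference value and choose the ratio closest to one. Confirm the match in independent lysates, and retain a second similar clone to guard against clonal quirks. The student can then begin her stress experiments alongside an empty-vector control.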